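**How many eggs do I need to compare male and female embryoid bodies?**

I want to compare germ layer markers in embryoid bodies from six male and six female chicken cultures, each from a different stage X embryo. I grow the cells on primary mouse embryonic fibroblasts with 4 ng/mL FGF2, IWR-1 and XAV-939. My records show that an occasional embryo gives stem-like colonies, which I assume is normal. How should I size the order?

Switch to inactivated STO feeders before buying more eggs. Your low yield is typical of primary fibroblasts, which let most chicken cells differentiate despite both inhibitors. Twelve cultures could take over a hundred embryos that way, while on STO most embryos should succeed. Keep your medium unchanged.

Yields across breeds are poorly documented, so pilot STO and divide twelve by your fraction of successful embryos. Add a margin for infertility and uneven sexes, which probably means about two dozen eggs. Make embryoid bodies early, as the cultures fade within several passages.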